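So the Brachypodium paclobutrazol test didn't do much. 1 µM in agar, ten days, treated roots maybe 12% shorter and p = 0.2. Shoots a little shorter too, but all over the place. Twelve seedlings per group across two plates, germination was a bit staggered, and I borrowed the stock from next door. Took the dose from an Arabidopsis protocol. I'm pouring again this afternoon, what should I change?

Change the dose first, because 1 µM may simply be too low for Brachypodium. I'd pour 0, 1, 3, 10 and 30 µM. Your first test was inconclusive, since that much scatter across two plates could easily hide a real effect.

Make fresh stock if you can get powder. For 30 mM, dissolve 8.8 mg in 1 ml of DMSO, then dilute it so that every plate, including controls, gets 0.1% solvent. Add it once the agar has cooled to about 55 °C. If you have to use the borrowed tube, confirm its concentration, solvent and age. Sow some wild-type Arabidopsis on spare 0 and 10 µM plates too, since active stock should block germination or give obvious dark green dwarfs.

Staggered germination probably explains much of the scatter, and paclobutrazol can itself delay germination, so start the seed without drug. Remove the lemmas, sterilise, chill on damp paper for three to seven days and germinate for about two days. Start twice as many as you need and transfer only those with roots around 5 to 10 mm long. Today's plates will keep bagged in the fridge meanwhile. Aim for four plates per dose with five or six seedlings each, stood nearly vertical in shuffled positions.

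Mark the root tips at transfer and photograph on days three, five and seven, using the last time before control roots reach the bottom. Measure leaf sheath and blade length as well, because shoots usually show gibberellin deficiency more clearly than roots. Analyse the trend across doses, with plate means as your replicates.

If shoots shorten and roots barely change, the drug is working and the roots are just less sensitive. If neither species responds, replace the stock. If only Arabidopsis responds, grow the Brachypodium for two weeks in tall jars so that later leaves develop on the drug. Once you have a working dose, rescue with 10 µM GA3 will help confirm that the effect comes from gibberellin loss.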